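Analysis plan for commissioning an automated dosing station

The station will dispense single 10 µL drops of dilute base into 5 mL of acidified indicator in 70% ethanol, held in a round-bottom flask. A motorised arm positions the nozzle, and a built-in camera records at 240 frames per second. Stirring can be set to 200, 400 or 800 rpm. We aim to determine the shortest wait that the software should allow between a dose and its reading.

Each recording arises from a drop leaving the nozzle, falling some distance and dispersing in the stirred liquid, so the wait belongs to a particular height and speed together. At 400–800 rpm, surface delivery takes roughly five to eight times as long to mix as delivery from 3.5 cm. At 200 rpm that fall gives no gain, and a 1.75 cm fall nearly doubles the time. A table indexed only by speed could therefore trigger readings too early.

We will lock the nozzle at 0, 1.75 and 3.5 cm above the liquid and record four doses at each height and speed, with bore and dispensing rate constant.

For each frame, we will compute the standard deviation of normalised green intensity within one fixed region. Its average across the final ten frames defines the mixed state, and the outcome is the time needed for a 95% approach to that state.

Means and scatter will be reported for all nine combinations without pooling heights. The software will store nozzle height, speed and wait as one preset, with the wait set beyond that combination's slowest replicate.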